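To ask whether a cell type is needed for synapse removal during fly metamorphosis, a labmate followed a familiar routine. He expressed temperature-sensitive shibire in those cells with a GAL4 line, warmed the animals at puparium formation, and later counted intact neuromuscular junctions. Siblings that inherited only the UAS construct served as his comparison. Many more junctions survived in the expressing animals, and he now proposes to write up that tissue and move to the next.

Moving on would be premature, because the siblings lack the driver chromosome and cannot reveal what it does. Some drivers disturb dismantling with no effector present. The glial line repo-GAL4 can leave upwards of half the junctions standing at 7 h after puparium formation at 29°C, when UAS-only junctions have largely come apart. Background on that scale could account for most of an apparent requirement.

He should repeat the experiment with three parallel crosses: the driver to UAS-shibire, and each of those stocks to the background strain. All should develop at 18°C and be warmed together as white prepupae. The quantity to report is experimental arrest less that of the more affected control, with uncertainty calculated by animal and with presynaptic and postsynaptic scores kept apart.

Driver baselines are sparsely documented and may vary among stocks, so a borrowed figure will not do. A high value calls for backcrossing or another driver, while a value near zero supports his reading. For each later tissue, the driver-only cross belongs in the first round, since a postponed control is easily forgotten.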